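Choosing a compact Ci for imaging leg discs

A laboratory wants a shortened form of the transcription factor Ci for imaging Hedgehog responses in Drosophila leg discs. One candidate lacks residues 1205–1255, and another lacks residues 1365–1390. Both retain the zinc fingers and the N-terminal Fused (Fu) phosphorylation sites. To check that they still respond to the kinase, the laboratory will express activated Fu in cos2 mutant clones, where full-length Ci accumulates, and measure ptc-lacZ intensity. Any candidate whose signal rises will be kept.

This selection rule could discard both candidates even if they respond well in normal cells. The first lacks the Fu site S1230, and the second lacks S1382. In wing discs without Cos2, activated Fu roughly doubles the activity of Ci with intact sites, but it fails to stimulate variants missing a site cluster and often lowers their activity by one-third to two-thirds. Even a hyperactive deletion that responds strongly with Cos2 can behave this way. Cos2 probably helps Fu work through an incomplete set of sites, although the inhibition is unexplained.

Test the candidates as follows.

1. Map each deletion against all reported Fu sites, including S218, S286/T294, S1230 and S1382. Where sites are lost, predict a fall or no change without Cos2, whatever sites remain.
2. Make each candidate an endogenous knock-in and the only Ci source. Include dose-matched wild type in every background.
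3. Measure Fu-independent activity in cos2 clones and in discs lacking Fu kinase activity. An activating deletion may already be near maximal in the clones.
4. Express activated Fu in smo clones and smo cos2 clones, with matching clones lacking the transgene. Divide clone intensity by the anterior-posterior border intensity of wild-type leg discs from the same experiment. Subtract activity without added Fu from activity with it, and test the difference two-sided.
5. Compare each candidate's border with and without Fu kinase activity before rejecting it.
6. Confirm that Fu raises wild-type activity without Cos2. Stain full-length Ci to separate activity from abundance, and score anterior Engrailed, which can repress ci and remains informative when ptc-lacZ saturates.

Choose the construct by its performance with Cos2 present, since the reversal should not be extended to normal border signaling. The evidence is limited to membrane-tethered Fu in wing discs, with imperfectly matched smo genotypes, so treat the prediction as untested in legs. Use point mutants to check whether the missing sites explain any defect.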